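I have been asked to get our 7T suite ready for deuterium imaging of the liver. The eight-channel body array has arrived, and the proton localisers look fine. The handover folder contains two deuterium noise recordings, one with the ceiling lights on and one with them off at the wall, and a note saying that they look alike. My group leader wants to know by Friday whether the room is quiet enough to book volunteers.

What do those two files tell me? They show only that the wall switch changes little. If the lighting drivers stay energised either way, both files could contain the same interference. The localisers cannot settle it, because they say nothing about 46 MHz. I need a reference with the lighting circuit dead at its breaker.

First I will ask facilities to find and label that breaker, which may be in the technical room. They must confirm that we may operate it and that oxygen monitoring, ventilation, the intercom and emergency lighting will still work.

Then I will put the torso phantom in the array, shut the RF door and acquire noise with transmission disabled. Holding gain and bandwidth constant, I will cycle several times through lights on, wall switch off and breaker off, so that drift cannot fool me. I want every channel's spectrum and standard deviation, plus the covariance between channels.

For each state, R is its standard deviation divided by the breaker-off value. We keep 1/R of the SNR and need R² times the averaging to recover it. If R were 1.1, that would mean about a fifth more scan time.

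Unless the wall switch proves just as quiet, each visit will go like this. I settle the volunteer, warn them about the darkness, shut the door and turn off the breaker, even if the lamps are already out. I confirm that I can still monitor them, then compare a short noise scan with a similarly loaded breaker-off reference. Any excess sends me to the door seal and other powered equipment. Power stays off until acquisition ends and returns before the volunteer comes out.

Prescans and calibration phantoms need that same room state, since phantom-derived coil weights assume similar noise covariance.

The practice comes from a single installation, so I cannot promise a gain. If isolation makes no repeatable difference, the wall switch will do. I will retest whenever the lighting changes.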